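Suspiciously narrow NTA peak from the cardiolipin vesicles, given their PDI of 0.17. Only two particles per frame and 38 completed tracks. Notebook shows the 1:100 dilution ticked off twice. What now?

I almost certainly diluted twice, giving 1:10,000. With only 38 tracks, the width is unreliable, so I'll exclude this run.

1. I'll make a fresh 1:100. About 200 particles per frame would confirm the slip.
2. That is too crowded to size, so I'll dilute it fivefold to 1:500, aiming for about 40 per frame.
3. After flushing and checking a buffer blank, I'll record five 60-second videos, collecting at least 1,000 tracks.
4. If counts stay low, I'll check focus and camera level with beads, then compare the stock's DLS count rate with its earlier value. If both pass, I'll try low-binding tubes.

A peak that stays somewhat narrower than DLS suggests is fine, since a few large vesicles can raise the PDI.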